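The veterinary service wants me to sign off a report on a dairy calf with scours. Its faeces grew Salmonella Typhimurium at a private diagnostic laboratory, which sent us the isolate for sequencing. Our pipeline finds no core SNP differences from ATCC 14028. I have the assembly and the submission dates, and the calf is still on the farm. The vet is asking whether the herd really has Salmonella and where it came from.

Descendants of ATCC 14028 circulate in animals and the environment with core genomes that can be identical to freezer stocks. A distance of zero therefore cannot tell me whether this is a bench error, an infection traceable to a laboratory, or one picked up on the farm. Dismissing it could leave an infected herd unnoticed.

My most useful call is to the diagnostic laboratory. Do they keep this strain, and was it out that day? I must check our records too. If neither of us has it, contamination is unlikely. I also want fresh faeces cultured elsewhere, since resequencing cannot undo an earlier mix-up.

Meanwhile, I will search the cleaned assembly for engineered markers, which indicate laboratory origin, and new natural plasmids or prophages, which lean towards the field. Usually there are neither. I will verify where and when related isolates were found, and have the vet ask about feed, purchased animals and workers' contact with laboratories or their waste.

I will report a provisional positive of unresolved source, from a lineage found in both stocks and real infections.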